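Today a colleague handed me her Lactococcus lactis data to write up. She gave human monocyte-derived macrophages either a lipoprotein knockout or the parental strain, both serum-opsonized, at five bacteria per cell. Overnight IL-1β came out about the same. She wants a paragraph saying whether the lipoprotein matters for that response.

Five offered per cell doesn't tell me how many were eaten. Extra knockout inside could be covering for feebler induction per bacterium. I need both strains rerun, opsonized and plain, measuring IL-1β alongside lysate colony counts taken after killing the outside bacteria. Even higher knockout counts wouldn't prove my suspicion, since release can be independent of ingestion and opsonization can itself blunt it. So I'll also adjust inocula until the internal loads agree, then look for a shortfall. Meanwhile, my paragraph must leave the lipoprotein's role undecided.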